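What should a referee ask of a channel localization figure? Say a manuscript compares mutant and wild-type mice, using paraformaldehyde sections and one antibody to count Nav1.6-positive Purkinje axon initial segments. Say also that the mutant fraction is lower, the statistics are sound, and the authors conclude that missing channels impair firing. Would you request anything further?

Yes, ask for a second staining protocol. A deficit of this kind may be a detection artifact or the result of lower channel levels falling under a weak stain's threshold. Counting cannot distinguish either from absence.

Request paraformaldehyde and glyoxal tissue from at least three mice per genotype, each stained with the original and another Nav1.6 antibody. Glyoxal with the other antibody is the place to begin. The authors should score blind and give both positive fraction and unsaturated intensity for each animal. They should also hold the landmark constant. Where ankyrin-G crowds the granule layer, the Kv1.2-positive pinceau is another way to find the segments, provided both genotypes have pinceaux.

If the fractions level out and mutant segments are still dimmer, the correct wording is reduced signal. The firing claim needs electrophysiology, including sodium currents. Scn1b null Purkinje cells show why: around day 17, nearly all their segments stain with glyoxal and a suitable antibody, yet their transient and resurgent currents are reduced.

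Recommend revision, and accept the deficit only if it persists under a second protocol labeling nearly all control segments.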